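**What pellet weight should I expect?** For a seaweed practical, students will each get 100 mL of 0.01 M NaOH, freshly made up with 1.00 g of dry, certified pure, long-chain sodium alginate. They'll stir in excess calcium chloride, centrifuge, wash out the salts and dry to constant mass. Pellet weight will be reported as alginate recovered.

**Best answer.** You're naming a whole precipitate after one substance, which overstates that substance whenever something else in the liquid comes down too.

Your recipe resembles a known case. When brown seaweed is extracted with such weak alkali, fucoidan dissolves while most alginate stays behind. The calcium pellet can then hold more fucose than mannuronic acid and overstate alginate severalfold, so fractions have to be identified by their sugars.

That requires seaweed, or some other source of extra material. Your only polymer is pure alginate, and the salts are washed away.

So weigh the pellets as planned. One calcium ion replaces two sodium ions, which barely changes the mass. Expect close to 1 g, less handling losses, and have students report it as calcium alginate.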